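An insect virologist would naturally assume that a virus harmless to one mosquito cell line is harmless to the next. Yet lines without antiviral RNA interference can be badly damaged. A second virus then barely multiplies, probably for want of healthy cells, and the first gets credit for specifically excluding it.

A biochemist may similarly trust the standard 40% pyridine reagent to recover heme from intact yeast. It inflates their apparent heme-reducing activity, probably by making them leak, so a brief 10% wash is used instead. In each field, a trusted treatment appears to harm unfamiliar material in a way that resembles the sought result.

Users of our screening facility should bear this in mind for requests like the following.

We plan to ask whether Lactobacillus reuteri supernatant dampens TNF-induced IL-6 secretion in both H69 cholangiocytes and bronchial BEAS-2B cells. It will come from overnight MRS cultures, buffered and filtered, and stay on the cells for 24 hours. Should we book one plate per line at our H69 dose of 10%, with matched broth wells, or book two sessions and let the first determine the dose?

The single session takes tolerance in one host as proof of tolerance in another. Overwhelmed cells make less of many things, which is easily scored as suppression. MRS stands where the supposedly harmless virus stood, and IL-6 where the second virus did. Unlike the heme signal, your readout would probably fall, and you could mistake injured airway cells for calmed ones.

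We advise two sessions. Uninoculated MRS at only about 3% can cut the BEAS-2B MTT viability signal by half in 24 hours, while H69 requires around tenfold more. Your dose cannot be carried across, even with matched wells, because broth would dominate both groups.

For the first session, bring pH-matched MRS in seven twofold dilutions, from 4% to 0.0625%. We will test both lines with your medium, density and TNF treatment. In the second, compare IL-6 only at concentrations where broth preserves about 90% viability in both.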